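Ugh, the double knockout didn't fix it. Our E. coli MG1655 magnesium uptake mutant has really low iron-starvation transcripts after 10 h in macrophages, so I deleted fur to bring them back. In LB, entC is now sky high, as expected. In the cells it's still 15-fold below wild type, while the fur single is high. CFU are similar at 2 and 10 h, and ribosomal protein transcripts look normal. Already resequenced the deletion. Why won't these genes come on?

My best bet is that the starved mutant is alive but quiescent, unable to induce genes generally, so removing Fur can't help. Flat CFU fit that, and normal ribosomal transcripts don't exclude it, since they reflect relative abundance rather than synthesis.

- Give mutant and wild type an aTc-inducible fluorescent reporter, checked in broth. In macrophages, try two-hour pulses of 300 ng/mL at 1 h and separately at 10 h, with vehicle controls and CFU. Score the responding fraction using an independent bacterial label. An early response lost only in the viable mutant indicates quiescence.
- If the late response holds, grow all four strains in low and high magnesium at neutral and mildly acidic pH. If entC falls in the double and magnesium rescues it, test PhoPQ involvement, and use a promoter fusion and rifampicin chase to separate transcription from decay.

Either way, complement the transporter and, separately, supplement magnesium. Compare transcripts per bacterial genome at 2, 6 and 10 h in cells to find when expression diverges. Rescue implicates magnesium shortage without proving specific regulation.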